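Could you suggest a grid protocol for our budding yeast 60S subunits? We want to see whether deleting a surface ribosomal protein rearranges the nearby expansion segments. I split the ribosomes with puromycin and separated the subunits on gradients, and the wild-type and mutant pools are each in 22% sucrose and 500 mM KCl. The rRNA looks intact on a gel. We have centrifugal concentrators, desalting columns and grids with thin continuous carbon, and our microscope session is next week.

Leave the desalting columns on the shelf. Sucrose is usually removed because it lowers contrast, but without it free subunits can aggregate and lose order in their outer rRNA, even on carbon. You could mistake that damage for your mutant phenotype. Keep about 12% during concentration and 1.2% on the grid, treating both strains identically.

1. Add five volumes of diluent to each pool, once. For each solute, the diluent concentration is (6 × target − pool)/5. To reach 12% sucrose and 100 mM KCl, yours needs 10% sucrose and 20 mM KCl. Include 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. Concentrate by ultrafiltration to about 2 µM, without washing into sucrose-free buffer. You can snap-freeze this stock.
3. Just before plunging, dilute tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. This gives 200 nM subunits in 1.2% sucrose. For any other dilution, adjust sucrose separately.
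4. Apply 4 µL to glow-discharged thin carbon at 4 °C, wait 40 seconds, blot and plunge.
5. Screen slightly higher and lower sucrose concentrations for clumping and contrast. If possible, take tomograms to compare ice thickness, particle depth and crowding at hole edges.
6. Inspect the periphery separately, since even a 2 Å core can have a damaged exterior. Check whether weak regions share a face that could touch an interface.
7. Before blaming the deletion for missing density, repeat the preparation with more sucrose. Compare maps from equal particle numbers, both filtered to about 6 Å. Density that returns points to preparation damage, although the L1 stalk and expansion segments retain some real mobility.

These amounts rest on limited experience with human 60S, and neither the optimum nor the mechanism is settled, so let your screen decide what suits yeast.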